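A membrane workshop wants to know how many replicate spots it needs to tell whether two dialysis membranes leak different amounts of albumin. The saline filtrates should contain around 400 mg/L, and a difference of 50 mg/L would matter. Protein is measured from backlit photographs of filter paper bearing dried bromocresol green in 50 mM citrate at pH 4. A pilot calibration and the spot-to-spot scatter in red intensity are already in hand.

Write each reading as R = b + mC + e, where m is the calibration slope and the error e has standard deviation s. Concentration error is then s/|m|. The difference between two means of n spots has standard error (s/|m|)√(2/n). For 80% power at two-sided 5% significance, the target difference D must equal about 2.8 standard errors, giving

n ≈ 16s²/(m²D²).

Replication thus depends on the inverse square of the slope, and inserting the pilot value would lock in a probably weak recipe. Although pH 4 suits this dye in solution, on filter paper pH 5 can steepen the line two- to threefold. At unchanged scatter, that means four to nine times fewer spots. Excess citrate also costs slope.

First prepare 2.5 mM dye in 10 mM citrate at pH 4, 5 and 6. Photograph triplicate calibrations together after 15 minutes, and choose the smallest s/|m| among those linear around 400 mg/L, regardless of blank colour. The expected gain is not firmly established, so calculate n from your new measurements. Variation between membranes needs its own replication.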